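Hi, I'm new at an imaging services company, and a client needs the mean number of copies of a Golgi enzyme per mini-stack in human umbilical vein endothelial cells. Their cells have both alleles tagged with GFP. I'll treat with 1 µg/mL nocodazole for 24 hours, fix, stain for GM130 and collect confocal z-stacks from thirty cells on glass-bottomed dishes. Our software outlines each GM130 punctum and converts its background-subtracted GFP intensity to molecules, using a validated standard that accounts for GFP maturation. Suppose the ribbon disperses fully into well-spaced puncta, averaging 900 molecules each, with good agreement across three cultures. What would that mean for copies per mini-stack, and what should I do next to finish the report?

Your measurement gives molecules per GM130 punctum, so it helps to check the molecule count and the object count separately. The first looks sound. Both alleles are tagged, leaving no untagged pool to correct for, and the validated standard handles immature GFP. Agreement across three cultures also makes an unusual preparation unlikely. Enzyme that has moved to the endoplasmic reticulum during treatment would lower the signal, but that is part of the nocodazole-treated state you are measuring.

The less secure step is treating one punctum as one mini-stack. Nocodazole breaks the ribbon by removing microtubules, but it does not guarantee that every stack separates from its neighbour. Whether stacks stay paired is disputed, as findings vary from lab to lab. Stacks also accumulate at endoplasmic reticulum exit sites, where two or more could sit together. Each is only around half a micrometre across, so a closely apposed pair can look like one confocal spot and receive one software outline.

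Good spacing shows that the puncta are separate from each other, but says little about what is inside them. Reproducibility cannot settle this either, since the same grouping would recur in every culture. Even a single narrow intensity peak could come from consistent pairs. If puncta average two stacks, the answer becomes 450, which is too large a difference to leave as an assumption. Counting them requires seeing the cisternae in three dimensions, because a single thin section can miss a neighbour.

Treat 900 as copies per punctum in nocodazole-treated cells, and a likely upper limit per mini-stack. Multiple stacks per punctum is a real risk, though unproven here. Before finishing the report, obtain correlative volume electron microscopy of about fifty GM130 puncta across identically treated cultures, count the stacks in each, and divide 900 by the mean.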